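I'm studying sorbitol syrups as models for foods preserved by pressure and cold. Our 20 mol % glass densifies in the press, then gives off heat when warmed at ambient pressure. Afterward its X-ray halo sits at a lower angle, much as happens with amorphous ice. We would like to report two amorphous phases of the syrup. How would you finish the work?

Test for two distinct glass transitions, because ordinary relaxation of densified syrup can explain everything you describe. Pressure-anneal a sample, scan just beyond its exotherm without crystallization, anneal slightly below the expanded glass's transition, cool, and rescan. A separate, lower transition in the first scan supports your claim. If both scans share one large transition resembling a more concentrated syrup's, report relaxation. A large rescan step alone proves neither. Published results conflict and may not transfer to sorbitol, so cross-check by diffraction every 2 K, where coexisting halos would support two phases.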